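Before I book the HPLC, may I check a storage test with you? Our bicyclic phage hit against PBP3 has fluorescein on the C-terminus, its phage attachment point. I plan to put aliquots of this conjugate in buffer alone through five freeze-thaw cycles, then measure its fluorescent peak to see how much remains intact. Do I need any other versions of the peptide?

You don't. Other versions matter when you judge affinity by polarisation, where dye on the phage-fused end can make a tight binder look around a hundredfold weaker, though the precedent is a solitary peptide. Your tubes hold no target, and you are asking only how much of this particular conjugate survives freezing, so its affinity for PBP3 cannot affect the answer. Inject equal volumes of cycled and freshly prepared samples of the same starting concentration, and take the ratio of their intact peak areas. Book the HPLC and use the conjugate you have.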